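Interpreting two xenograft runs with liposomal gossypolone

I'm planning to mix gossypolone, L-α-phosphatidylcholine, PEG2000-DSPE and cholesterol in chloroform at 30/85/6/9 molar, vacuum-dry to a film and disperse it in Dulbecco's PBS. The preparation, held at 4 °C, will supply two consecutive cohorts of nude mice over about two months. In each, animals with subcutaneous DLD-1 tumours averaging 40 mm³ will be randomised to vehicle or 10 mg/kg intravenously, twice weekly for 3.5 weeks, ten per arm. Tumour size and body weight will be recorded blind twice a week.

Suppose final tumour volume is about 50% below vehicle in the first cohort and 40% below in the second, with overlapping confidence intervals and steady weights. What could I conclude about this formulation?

My first thought is that the second cohort receives older material. Gossypolone is reactive, and unsaturated phospholipid can oxidise, so two months in PBS could cost some potency. But refrigeration slows those changes, and a loss large enough to undermine the conclusion should have largely erased the second response. A 40% reduction argues against that. The ten-point gap is well within ordinary xenograft variation with ten mice per arm, so I can't read it as decay, or as proof of unchanged potency.

Could the lipid itself explain the effect? Phosphatidylcholine, cholesterol and PEG-lipid at these doses are unlikely to halve tumour volume. General sickness is also a poor explanation when weights hold steady.

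Provided each cohort's comparison with its own vehicle excludes no effect, I would conclude that this preparation reproducibly slows DLD-1 growth, giving final volumes roughly 40–50% below vehicle at 10 mg/kg twice weekly, without weight loss. I would report both estimates and a pooled one adjusted for cohort. This applies to one batch, which remained active through the second run. A formal shelf life would need drug-content and particle-size measurements, and any advantage over free gossypolone would need a free-drug arm.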